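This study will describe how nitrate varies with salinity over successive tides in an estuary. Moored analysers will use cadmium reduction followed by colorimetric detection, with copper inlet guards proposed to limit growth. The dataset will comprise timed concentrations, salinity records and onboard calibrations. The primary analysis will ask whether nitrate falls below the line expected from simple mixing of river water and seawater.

Copper guards could create that deficit artificially, apparently because Cu(I) degrades the Griess diazonium intermediate. We will therefore deploy plastic intakes unless the guards pass a paired comparison in freshly collected estuary water. Clean standards will not count as evidence, since they can read correctly even when most of the field signal is lost. Replicates will span the tidal salinities at operational standing times, with percentage bias defined as 100 × (guarded/plastic − 1). Negative bias exceeding replicate scatter will disqualify a guard. No fixed adjustment will be applied, because suppression varies with salinity.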